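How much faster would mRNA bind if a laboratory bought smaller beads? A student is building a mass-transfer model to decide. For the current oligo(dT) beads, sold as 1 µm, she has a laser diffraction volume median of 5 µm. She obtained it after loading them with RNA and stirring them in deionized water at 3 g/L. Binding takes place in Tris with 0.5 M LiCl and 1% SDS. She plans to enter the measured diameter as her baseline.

**Does 5 µm describe the particles during binding?**
It probably describes agglomerates formed during sample preparation. In water, RNA-bearing beads can reach roughly 3–6 µm in a few minutes, depending on concentration, and vigorous stirring does not prevent it. In high-salt buffer with SDS they stay close to 1.1 µm. Reasoning from salt screening alone gets this order backward.

**How would that affect the purchase?**
For diffusion-limited uptake by spheres at a fixed total volume, the rate scales approximately as 1/d². Entering 5 µm in place of 1.1 µm makes the modeled baseline about twenty times too slow, which could justify a needless change of beads.

**How does she get a suitable diameter?**
She should probe-sonicate loaded beads in binding buffer, starting with one minute at about 50 kW/m³ in 0.4 L. She should then size them in that buffer immediately and at five-minute intervals while stirring, confirm by microscopy, and model the stable distribution. Evidence across bead types is lacking, so each candidate product needs the same check.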